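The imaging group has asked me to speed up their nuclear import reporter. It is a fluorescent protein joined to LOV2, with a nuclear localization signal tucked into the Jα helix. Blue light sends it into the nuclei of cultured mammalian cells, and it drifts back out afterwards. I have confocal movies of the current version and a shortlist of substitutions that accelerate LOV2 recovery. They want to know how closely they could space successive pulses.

I should test several mutants for nuclear accumulation in darkness before timing any of them. Changing recovery often weakens the switch in an engineered fusion, so a partly exposed signal is a safer expectation than the old baseline. That expectation rests largely on a recombinase, and other labs' findings are mixed, so I must check it in this reporter.

I will image each mutant and the parent at similar expression levels and the same temperature, avoiding wavelengths that activate LOV2. I will record the nuclear-to-cytoplasmic ratio after dark adaptation and again after saturating blue light. Those raw values must be reported separately, because scaling each trace from zero to one would conceal a raised baseline. Mutants that are already nuclear, or that barely move, are out.

For the rest, I will fit the decline after the light goes off and divide each rate by the parent's. The improvement could be far below the isolated domain's, especially as export takes time too. The pulse spacing I recommend will come from those measured declines.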